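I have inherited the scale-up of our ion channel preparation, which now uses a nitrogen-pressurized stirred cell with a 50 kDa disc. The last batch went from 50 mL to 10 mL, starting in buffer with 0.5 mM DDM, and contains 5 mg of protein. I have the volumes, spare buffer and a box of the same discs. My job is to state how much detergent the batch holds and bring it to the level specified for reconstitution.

I could argue that 70 kDa micelles cannot cross a 50 kDa disc and write down 2.5 mM. But that comparison does not predict retention. In spin devices, dilute DDM can pass 50 kDa polyethersulfone almost freely while accumulating over 50 kDa regenerated cellulose. My cell is also an ultrafilter, so the free DDM could be anywhere from 0.5 to 2.5 mM. Spin-device factors rest on limited evidence and may not transfer, so I need my own.

1. I will record the disc's maker, material and cutoff, along with the pressure, stirring speed and temperature.

2. I will take protein-free buffer from 50 mL to 10 mL under those conditions. It must start at 0.5 mM DDM, because retention can change greatly with starting concentration.

3. I will assay the feed, retentate and filtrate by proton NMR against 1 mM DSS, comparing integrals per proton and correcting for dilution. The one-proton maltoside signal at 5.34 ppm is usable above about 0.2 mM. The retentate and filtrate amounts should add up to the feed.

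4. I will calculate cf = (final − initial) / [(n − 1) × initial], where n is the fold concentration, here five. Zero means no buildup, and one means complete retention.

5. For the batch, free DDM = initial × [1 + cf × (n − 1)]. Multiplying by 10 mL gives between 5 and 25 µmol.

6. I will add the bound detergent, which stays regardless. At usually under two grams per gram of protein, that could contribute up to about 20 µmol.

7. The stock volume to add is (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

Protein, lipid or fouling may increase retention, and my bound figure is only a rough ceiling. I will therefore assay the real batch too before adding anything.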